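An immunologist would naturally assume that mouse cells carrying a Rorc lineage reporter, but no detectable T cell receptor, are innate lymphoid cells. However, T cells carry the reporter too, and those displaying little receptor slip into the count. They can do so in every animal, making the inflated figure look dependable. Any rule of identification can consistently admit a population it was never designed to distinguish.

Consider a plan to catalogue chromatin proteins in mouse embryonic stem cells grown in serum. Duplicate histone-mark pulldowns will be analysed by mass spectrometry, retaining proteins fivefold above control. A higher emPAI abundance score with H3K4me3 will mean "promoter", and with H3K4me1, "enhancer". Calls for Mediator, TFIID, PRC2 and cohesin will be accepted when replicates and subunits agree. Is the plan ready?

This rule also offers two categories for more than two kinds of object. Its counterpart to the receptor-poor T cell is the repressed promoter region, whose broad flanks are low in both marks. Polycomb complexes occupy these flanks and score almost equally in the two pulldowns. Empirically, PRC2 tips toward H3K4me1, so it would enter the catalogue as an enhancer complex. Its subunits and replicates can all agree, since they sample the same chromatin.

The bench work can proceed, but the analysis must recognise that ChIP-MS measures marks across everything a protein covers and cannot see the promoter at the centre. Print the H3K4me3/H3K4me1 ratio with each call, and label other near ties ambiguous. Flag all PRC1 and PRC2 subunits in advance, whichever way they fall, and report their enhancer calls as possible occupancy around repressed promoters.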